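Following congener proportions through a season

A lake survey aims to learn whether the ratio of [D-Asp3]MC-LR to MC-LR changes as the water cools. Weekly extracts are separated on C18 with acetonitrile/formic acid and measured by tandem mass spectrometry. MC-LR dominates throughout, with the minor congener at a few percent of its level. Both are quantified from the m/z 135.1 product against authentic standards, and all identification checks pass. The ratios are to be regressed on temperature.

A peak in such data is the sum of everything that shares a retention time, precursor and fragment. MC-LR can occur with dmAdda isomers, which lack an Adda backbone methyl and can match [D-Asp3]MC-LR in all three respects. They also give the common 213.1 qualifier.

With equal response, the measured ratio is therefore (analyte + dmAdda) ÷ MC-LR. Interferents at one percent of MC-LR would turn a true three percent into four. A steady contribution compresses fold changes, and a varying one can imitate a temperature effect. Their typical abundance is uncertain, so examine the extracts themselves.

Before fitting the regression, remeasure the numerator on 981.5 → 539.3, with 375.2 as qualifier. These fragments locate the missing methyl. The dmAdda isomers appear instead at 553.3 and 361.2, which should also be recorded. Verify separation from [Dha7]MC-LR, which shares 539.3, and establish quantitation limits for the weaker ions. Use ratios for which the 539.3 and 375.2 concentrations agree. Weeks with only 135.1 data describe summed isomers and should be labeled accordingly.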